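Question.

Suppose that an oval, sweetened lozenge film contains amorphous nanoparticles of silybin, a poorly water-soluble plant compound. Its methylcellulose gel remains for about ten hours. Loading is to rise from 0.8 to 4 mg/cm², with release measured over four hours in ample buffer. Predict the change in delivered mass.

Model answer. The prediction extends to a much higher concentration of something that barely dissolves. Such substances may gather into inactive forms, reversing the expected trend. Certain flavonols, for example, halt bacterial growth at moderate doses but permit it at higher ones, possibly through clumping. Silybin held in the gel could similarly become unavailable, so the usual square-root estimate, a little over double, may be much too high.

No increase can be promised, and the mass may fall. That happens with amorphous curcumin nanoparticles in persistent gels, probably through precipitation. For silybin, measure mass released per area at both loadings and one between. If it declines, test a matrix that disintegrates faster, which restores curcumin release where plasticizer changes and additives chosen at low loading fail.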